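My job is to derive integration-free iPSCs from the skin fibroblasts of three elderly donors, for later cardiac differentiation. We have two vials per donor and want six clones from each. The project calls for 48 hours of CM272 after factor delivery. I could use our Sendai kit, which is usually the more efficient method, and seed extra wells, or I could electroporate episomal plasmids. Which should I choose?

It is tempting to stack the best vector on a good enhancer, but that assumes the enhancer leaves delivery alone. Some vectors persist only by continually replicating their RNA, which is exactly what a cell's antiviral programme is built to stop. If an additive turns that programme on, it can remove the very proteins it was meant to help.

Sendai depends on such replication, and CM272 induces type I interferon response genes in fibroblasts. The drug helps the factors bind chromatin, but does no reprogramming on its own. Given after Sendai, it can result in no colonies at all. The evidence is limited and interferon is only the probable cause, but I would be staking half of each donor's cells on it. Spare wells cover a reduced yield, and are little use against a total failure.

I'll electroporate the plasmids. CM272 helps episomal reprogramming about as much as lentiviral reprogramming, where it roughly triples colonies without increasing transgene expression. I'll first titrate around 200 nM, looking for less H3K9me2 relative to total H3 with growth preserved, since about 315 nM can halve growth. Then I'll treat for 48 hours after transfection and count against vehicle around day 30. If we ever have to use Sendai, CM272 comes out.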